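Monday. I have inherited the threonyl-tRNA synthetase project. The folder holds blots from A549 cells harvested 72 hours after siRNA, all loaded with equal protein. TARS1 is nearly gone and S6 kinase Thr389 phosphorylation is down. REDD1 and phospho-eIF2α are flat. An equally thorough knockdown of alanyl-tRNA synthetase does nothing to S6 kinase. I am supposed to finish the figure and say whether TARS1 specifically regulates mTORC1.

First I need to know how fast these cells make protein, and nothing in the folder tells me. They could have lost two thirds of their synthesis and still give these blots. Phospho-eIF2α reports only one way of slowing down. REDD1 abundance equals synthesis rate divided by degradation constant, and three days gives both time to adjust. Equal loading also conceals any loss shared by all proteins.

My order of work is as follows.

1. At 72 hours, I will label both knockdowns and the non-targeting control with [³⁵S]methionine/cysteine for two hours, keeping nutrients and serum replete. Background wells get 100 µM cycloheximide 30 minutes ahead of the label.

2. I will count acid-precipitable radioactivity, normalize to cell number, and compute (knockdown − background)/(non-targeting − background).

3. I will compare the two synthetases by that value. Equally faint bands need not mean equal translation. If the alanyl knockdown spares synthesis, its normal signaling says nothing about TARS1 being special.

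4. Since mTORC1 itself drives translation, I will also label mTOR-depleted cells to estimate how much of any decline could be downstream.

5. If synthesis is down, I will find cycloheximide doses that bracket the deficit and maintain them for all 72 hours, changing drug and medium daily. An hour of drug would not model three days of depletion. Lactimidomycin will provide a check by another mechanism.

6. I will report phosphorylated S6 kinase, total S6 kinase and their ratio, because prolonged inhibition can shrink the total.

If the drugs lower the ratio too, slow translation could be the explanation. Otherwise general inhibition is unlikely, though I still could not distinguish a signaling function from selective loss of a regulator.

The evidence on these markers is too narrow to predict what TARS1 loss does in A549 cells. Until I have counts, my legend will say that both markers were unchanged and synthesis was not measured, with no added reassurance.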